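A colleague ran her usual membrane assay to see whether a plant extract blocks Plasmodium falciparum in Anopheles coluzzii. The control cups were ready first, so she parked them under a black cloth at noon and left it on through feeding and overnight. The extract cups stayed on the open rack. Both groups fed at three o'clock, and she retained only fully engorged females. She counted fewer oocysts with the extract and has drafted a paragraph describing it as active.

The black cloth covered only the controls. Darkness from a few hours before feeding until morning can itself raise oocyst prevalence and intensity, so her result could arise with an inert extract. A common feeding time and full engorgement do not rule that out, because the effect occurs with similar meal sizes.

She should withhold the claim and repeat the assay with every cup treated alike: dark for three hours beforehand, under foil while feeding, and in an opaque container for about 18 hours afterwards, before returning to the 12:12 cycle.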